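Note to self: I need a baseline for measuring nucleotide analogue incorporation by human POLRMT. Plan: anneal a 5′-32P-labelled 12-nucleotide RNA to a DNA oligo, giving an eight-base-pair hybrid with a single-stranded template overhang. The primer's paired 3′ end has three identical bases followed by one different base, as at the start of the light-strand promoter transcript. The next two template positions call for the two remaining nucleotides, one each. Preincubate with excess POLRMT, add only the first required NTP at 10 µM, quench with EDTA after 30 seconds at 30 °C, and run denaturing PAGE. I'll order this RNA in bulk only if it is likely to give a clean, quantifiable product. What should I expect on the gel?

Your scaffold lets POLRMT skip promoter recognition, so the absence of TFAM and TFB2M should not matter. Eight base pairs is close to the hybrid the enzyme holds during elongation. A duplex that short may fray at 30 °C, but preincubation with excess polymerase should stabilize it. Any RNA left unannealed or unbound will simply remain at 12 nucleotides.

The resemblance to the light-strand start deserves a closer look, because a run of identical bases can let a transcript slip and gain extra residues. That is easiest during initiation, when the RNA is only a few bases long, ends within the run, and has the repeated nucleotide available. Your primer already ends one base beyond the run. Shifting it by one position would mispair that terminal base and disturb the upstream hybrid. The NTP you supply also matches neither the repeated base nor the terminal one, so slipping back offers it no correct partner. I would not expect a ladder.

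Could the enzyme run on by one more base? The second template position requires a nucleotide you have left out, so this needs either misincorporation or a contaminated stock. At 10 µM for 30 seconds, with a pure NTP, either should give a faint band at most. Shorter products are also unlikely, since POLRMT has no proofreading nuclease and very little pyrophosphate will accumulate.

Correct addition should finish well before the quench. Your baseline will therefore measure the fraction of primer in productive complexes, which is a useful reference for analogues, although it will not give you a rate.

I expect one strong 13-nucleotide band, some residual 12-mer, and little or nothing at 14, all readily resolved on a high-percentage denaturing gel. I am fairly confident of that pattern, and less sure what fraction will extend. Order the RNA as designed, in purified form, and include a no-NTP lane so that synthesis impurities are not mistaken for products.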